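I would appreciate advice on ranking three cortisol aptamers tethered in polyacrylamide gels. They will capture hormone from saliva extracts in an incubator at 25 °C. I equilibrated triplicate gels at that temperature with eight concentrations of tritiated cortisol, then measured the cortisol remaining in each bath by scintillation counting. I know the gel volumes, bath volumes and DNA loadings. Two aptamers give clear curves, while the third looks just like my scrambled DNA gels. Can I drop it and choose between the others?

Yes, provided the routine checks below pass. A flat result can mislead when a sensor depends on the aptamer changing shape, as a transistor does, because at some temperatures the ligand binds with little refolding. You counted radiolabeled cortisol, however. A bound molecule leaves the bath whether or not the DNA moves, so that kind of silent binding cannot occur here. You also measured at your working temperature, so an ordinary binding analysis is enough.

1. Subtract background counts, correct for counting efficiency, and use the specific activity to obtain the free cortisol concentration c in each bath.
2. Confirm that uptake had stopped changing with time, and that gel-free tubes lose little cortisol to their walls.
3. Calculate the amount in each gel as U = n₀ − cV, where n₀ is the amount added and V is the bath volume.
4. Fit a straight line to U against c for the scrambled gels. This accounts for cortisol dissolved in the gel or held nonspecifically.
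5. Subtract that line, scaled for gel volume, from each aptamer's uptake at the same free concentration to obtain specific binding B.
6. Fit B = Bmax·c/(KD + c) for each replicate series. Inspect the residuals, check that the concentrations reach toward saturation, and report both parameters with their uncertainties.
7. Verify that the third gel retained its DNA, and that this loading could have removed a measurable share of the cortisol. If so, record it as showing no detectable binding over the tested range and drop it.
8. Use the two fitted curves to predict capture at the concentrations you expect in your extracts. Choose the gel that captures more, then confirm its recovery with a spiked extract.

Affinity can still vary with temperature, so report these values as applying at 25 °C in your buffer. This decision needs no temperature sweep.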